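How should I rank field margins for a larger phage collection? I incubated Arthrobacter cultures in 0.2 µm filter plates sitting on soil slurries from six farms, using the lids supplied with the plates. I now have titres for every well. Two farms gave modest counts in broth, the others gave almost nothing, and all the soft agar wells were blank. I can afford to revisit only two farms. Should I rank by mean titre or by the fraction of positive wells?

Loosely lidded wells lose liquid even while touching slurry, which depresses broth titres and can leave agar blank. Either ranking could therefore reflect liquid loss.

Rerun with adhesive PCR film pressed tightly around every well, with no air holes. Phages arrive without wicking, and aerobes can still support enrichment. Confirm that volumes hold, then rank farms by the fraction of hosts yielding plaques, since amplified titres do not measure original abundance. Covers have been compared only narrowly, so include a reservoir spiked with a known phage to check recovery on your host.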